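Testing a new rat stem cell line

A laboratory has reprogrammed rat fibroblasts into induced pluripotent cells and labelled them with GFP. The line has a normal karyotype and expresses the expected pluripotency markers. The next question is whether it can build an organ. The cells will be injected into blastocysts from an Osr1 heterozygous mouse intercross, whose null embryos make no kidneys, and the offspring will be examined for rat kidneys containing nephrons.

Examine the embryos at E13.5, eleven days after transfer into E2.5 recipients. Rat cells colonise mouse kidneys poorly, and rescue needs roughly 30–40% rat cells in the tail. Embryos carrying that much appear not to survive beyond E14.5, probably because of heart defects. Waiting for pups can therefore make a competent line look useless.

Record viability, host genotype and kidney number for each embryo, and measure the GFP-positive fraction of dissociated tail by flow cytometry. Plot kidney number against this fraction for each genotype. Among nulls, the lowest value with kidneys and the highest without them bracket your threshold. The usual figure rests on little evidence, so use your own. On each side of it, divide nulls with kidneys by live null chimeras. If no null reaches about 30–40%, missing kidneys leave the line's ability undecided.

Confirm rat origin by species-specific RT-qPCR. To see nephrons, grow some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL. This demonstrates differentiation but leaves function untested.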